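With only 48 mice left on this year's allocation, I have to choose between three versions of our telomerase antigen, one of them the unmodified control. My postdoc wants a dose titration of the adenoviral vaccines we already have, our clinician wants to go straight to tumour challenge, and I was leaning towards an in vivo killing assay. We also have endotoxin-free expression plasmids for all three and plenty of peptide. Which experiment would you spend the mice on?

I'd rank them with the plasmids, then confirm in adenovirus. Adenoviral vaccines can give similar responses to antigens of different potency, so a challenge or killing assay could spend your allocation on a tie. So could a titration, possibly because dilution leaves fewer transduced cells that each still make ample antigen. DNA is easy to equalise and its weaker priming may expose differences, though it is variable without electroporation and needs a pilot.

1. Pilot the unmodified plasmid in six mice, say at 10 and 50 µg intramuscularly, looking for a modest but consistent response.
2. Compare all three at the chosen dose, with eight each and two empty-plasmid controls.
3. At days 12 to 14, measure splenic responses by ELISpot or intracellular staining against native telomerase peptides. Titrating the peptide also gives you functional avidity without extra animals.
4. Check the viral stocks side by side for infectious titre and antigen expression, so that you don't merely select the best preparation.
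5. Use the remaining 16 to compare the better variant with unmodified antigen in adenovirus, at around 10^8 particles for Ad5, with six each and four controls.

Your killing assay fits into that last round. Transfer differently labelled pulsed and unpulsed splenocytes, and measure killing and cytokine responses in the same spleens. Read at about four hours if responses are strong, since overnight killing can saturate. Remember that target donors count against the allocation, so reserve two of those four controls as donors unless surplus spleens are available.

If the pilot fails, or only adenoviral performance in mice matters, use your postdoc's titration: three doses, three mice per group, plus three controls, analysed across doses. For Ad5, 10^7, 10^8 and 10^9 particles intramuscularly is a reasonable range, shifted down if 10^8 is already near-maximal. Confirm at a submaximal dose with the remaining mice.

Tumour challenge needs about ten to twelve per group and an established model, so I'd promise your clinician that for next year. Take forward a variant that wins as DNA and holds up in adenovirus, though better protection remains to be shown. If neither wins convincingly in either format, keep the unmodified antigen.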